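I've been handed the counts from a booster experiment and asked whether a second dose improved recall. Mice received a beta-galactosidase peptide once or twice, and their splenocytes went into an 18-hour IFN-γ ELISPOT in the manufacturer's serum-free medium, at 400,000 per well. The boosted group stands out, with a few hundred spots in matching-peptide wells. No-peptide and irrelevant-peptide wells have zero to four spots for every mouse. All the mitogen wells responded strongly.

With one striking group and a proprietary medium, I should ask whether the medium is stimulating those cells. That can happen when an immunization primes a response to one of its ingredients, and it shows up as spots in the affected animals' own no-peptide wells. Clean wells from the single-dose mice would not settle it. But the boosted mice have clean wells too, every one of them, so there is no medium-driven background to explain. I have no reason to spend cells repeating this in base RPMI.

I'll do the normal analysis. For each mouse, I'll average the replicates, take the no-peptide mean away from the matching-peptide mean, and multiply by 2.5 to get spots per million cells. I'll look over the busiest wells for merged spots, which would make me undercount. Then I'll plot the individual animals and estimate the difference between schedules with a confidence interval, counting each mouse once. If that supports an increase, I'll report that the second dose improved peptide-specific recall and include the control counts.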